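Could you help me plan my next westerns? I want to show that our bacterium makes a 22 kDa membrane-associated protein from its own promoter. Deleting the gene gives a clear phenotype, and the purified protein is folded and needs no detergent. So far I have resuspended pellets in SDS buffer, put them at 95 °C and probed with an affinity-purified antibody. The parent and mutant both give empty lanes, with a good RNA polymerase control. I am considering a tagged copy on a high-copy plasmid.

Empty lanes like these arise when there is too little protein for the antibody to see, or when sample preparation removes the signal. Heating in SDS can do the latter even to a small, globular, membrane-associated protein that needs no detergent. Your polymerase control cannot separate these explanations, since it may simply withstand heat. I would test the heating step before cloning anything.

1. Harvest fresh parent and mutant cells, and sonicate them on ice with protease inhibitors. Your present protocol relies on heat to help open cells and stop proteases, so both jobs need covering.
2. Add reducing Laemmli buffer to each lysate, then split it so that the aliquots start out identical.
3. Give one aliquot 10–15 minutes at room temperature and another 5 minutes at 95 °C. This is the essential comparison. With spare lanes, add a third held for 10 minutes at 37 °C.
4. Load equal amounts promptly on the same gel. Include purified protein under each treatment, because a boiled standard alone cannot distinguish heat loss from a poor antibody.
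5. Search the whole lane for a band that the parent has and the mutant lacks. It may be weak, and unheated protein may not run at 22 kDa.
6. Continue with the treatment that makes this band strongest. A band confined to unheated material means that your earlier results were false negatives. If boiling does just as well, carry on boiling.
7. If no treatment works, blot an unboiled membrane fraction and establish your detection limit with known amounts of pure protein in unboiled mutant extract. Describe a continuing blank as "not detected."

Support for this effect is slim and its mechanism is unsettled, so let your own lanes decide. Keep the plasmid in reserve. Overexpression may give you a band, but it cannot demonstrate native production and may push protein into the soluble fraction.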